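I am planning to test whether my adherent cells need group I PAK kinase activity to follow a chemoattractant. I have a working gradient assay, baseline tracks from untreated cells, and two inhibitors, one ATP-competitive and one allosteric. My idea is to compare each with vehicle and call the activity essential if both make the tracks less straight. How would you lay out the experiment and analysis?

Add a PI3K inhibitor to your design. Both compounds leave inactive PAK in place, and in fibroblasts this apparently forms a scaffold that boosts PI3K signalling. They could therefore both spoil the tracks even if catalysis were dispensable.

Begin with a pilot, since the literature is mixed and phospho-AKT goes down in some cancer lines. Compare each compound with vehicle for phospho-AKT/total AKT, cortactin rings and spreading.

Whatever the blot shows, follow with four arms: vehicle, PAK inhibitor, LY294002 at 10 µM, and the pair. Pretreat for an hour and film each with and without a gradient. For equally timed tracks, calculate net displacement over path length, and take the gradient's improvement in that ratio as your response. Check that the pair quiets any excess signalling and leaves PAK inhibited.

The key comparison is the pair against LY294002 alone. Equally good responses mean that catalysis is unnecessary while PI3K is blocked. A weaker response with the pair favours a direct requirement without establishing it. If LY294002 alone eliminates the response, this comparison tells you nothing.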